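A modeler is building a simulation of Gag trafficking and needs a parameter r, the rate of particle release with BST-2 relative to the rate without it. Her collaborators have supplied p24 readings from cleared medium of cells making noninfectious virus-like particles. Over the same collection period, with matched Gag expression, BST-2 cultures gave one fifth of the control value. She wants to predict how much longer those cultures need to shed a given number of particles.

Estimate r from pelleted p24, and treat 0.2 as its probable upper limit until you can.

At steady release, collection time scales as 1/r. Particle output is proportional to total p24 multiplied by its pelletable fraction f, assuming comparable Gag per particle. Therefore:

r = 0.2 × f(BST-2) / f(control).

Time multiplier = 5 × f(control) / f(BST-2).

Using 0.2 directly assumes equal fractions. Yet BST-2 holds particles while free antigen may keep escaping, leaving mostly non-pelletable p24. A medium ratio of five to eight can thus accompany a particle ratio of roughly twenty to forty. The predicted time inherits that whole error, so fivefold longer is probably the minimum.

Reports conflict, and those ranges are no conversion factor, so have the collaborators measure f. They should keep input aliquots, spin equal volumes at 23,000 g for three hours, and confirm that pellet and supernatant amounts sum to input. Each f is pellet divided by input. An immunoblot dilution series should confirm the pellet ratio and reveal any processing differences before r enters the model.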